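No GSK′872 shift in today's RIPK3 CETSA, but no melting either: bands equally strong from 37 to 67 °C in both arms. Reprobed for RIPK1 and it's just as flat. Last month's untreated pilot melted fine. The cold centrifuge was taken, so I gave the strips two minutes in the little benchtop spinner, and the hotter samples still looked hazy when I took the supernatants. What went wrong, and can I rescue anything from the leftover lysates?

The spin is almost certainly the problem. CETSA depends on pelleting the aggregated protein, and two minutes in a mini spinner leaves much of it suspended, hence the haze. Sample buffer then dissolves it again, so every lane shows total protein for both targets. Today's blot tells you nothing about GSK′872 binding.

What you can rescue depends on what you kept:

- Heated lysates or hazy supernatants without sample buffer are probably fine if kept on ice or promptly frozen. Transfer them to 1.5 mL tubes and spin at 20,000 g for 20 minutes at 4 °C. Take the same volume from the top of each, staying well clear of the pellet.
- Unheated lysate can go through a fresh heating series, three minutes per temperature, followed by the proper spin. If you originally dosed intact cells, add compound back to the treated arm and count this as a lysate CETSA.
- Anything already in SDS sample buffer is beyond rescue, because the soluble and aggregated protein can no longer be separated.

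Respin everything together, then check the 37 and 67 °C samples from both arms on one gel. Pellets and clear supernatants in the hot tubes are a good early sign, and a much weaker 67 °C band confirms the diagnosis. Load equal volumes, since normalizing to protein concentration after heating distorts the curve.

If the hot bands persist, check whether the lysis buffer has changed since the pilot, as SDS or deoxycholate can redissolve aggregates, and then confirm that the block reached temperature. Either fault means a fresh run, as does leaving the lysates warm for hours.

Even once melting returns, GSK′872 will probably track DMSO, because it can bind without detectably stabilizing endogenous RIPK3. That alone doesn't call for a repeat. Test binding on recombinant RIPK3 kinase domain by SYPRO Orange thermal shift, where GSK′872 does respond, and confirm inhibition by ADP-Glo.

Next time the cold centrifuge is taken, hold the samples on ice until it is free, or use an ordinary full-speed microfuge in the cold room.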